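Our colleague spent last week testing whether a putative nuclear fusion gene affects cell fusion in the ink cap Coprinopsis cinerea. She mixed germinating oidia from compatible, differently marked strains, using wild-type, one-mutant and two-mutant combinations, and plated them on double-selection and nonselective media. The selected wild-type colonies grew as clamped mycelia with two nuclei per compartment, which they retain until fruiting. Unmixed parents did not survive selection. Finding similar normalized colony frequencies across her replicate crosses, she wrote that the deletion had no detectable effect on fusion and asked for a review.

Her conclusion is sound, and the analysis can stay as it is.

The question for a reviewer is whether the mutation would change a fusion product's chance of becoming a colony, since selection counts only those that grow. Nuclear fusion mutants raise that concern in fungi whose nuclei ordinarily unite soon after mating. Cryptococcus deneoformans is such a case: it can make dikaryons, yet loses most of its colony yield when a parent lacks KAR5. There, fusion has to be measured separately by imaging.

Her wild-type colonies, though, keep two nuclei per compartment until they fruit. Growth without karyogamy is their ordinary route to a colony, and she finishes counting long before nuclear fusion is due. A block at that stage gives no reason to add imaging or an outgrowth correction.

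For the report, she should tabulate double-selected colonies divided by nonselective colonies, adjusted for dilution, and express each cross relative to wild type. Including the variation among replicates will show how small an effect she could have detected. Any role in fruiting or spore formation is a separate question.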